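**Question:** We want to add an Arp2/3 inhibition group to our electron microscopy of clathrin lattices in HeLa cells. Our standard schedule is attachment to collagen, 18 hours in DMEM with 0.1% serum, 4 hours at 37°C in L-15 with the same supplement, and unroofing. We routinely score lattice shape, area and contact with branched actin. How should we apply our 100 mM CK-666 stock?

**Best answer:** Whenever a blocker stands in for absence, ask how much gets past it, since that remainder can conceal the target's contribution. Bacterial T7 promoters, for instance, keep expressing even with saturating repressor. With CK-666, substantial escape occurs in 2–10% serum, where plentiful branched actin survives and the role of Arp2/3 is underestimated.

Your cells, though, already spend 18 hours in 0.1% serum and stay there. Under those conditions the drug leaves only occasional small networks, and your routine scoring will document the inhibition.

So simply add it to the medium you already use. Put 4 µL of stock into each 2 mL of L-15, giving 200 µM for the 4-hour step. Give controls 0.2% DMSO on the same schedule, then unroof and score as usual.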